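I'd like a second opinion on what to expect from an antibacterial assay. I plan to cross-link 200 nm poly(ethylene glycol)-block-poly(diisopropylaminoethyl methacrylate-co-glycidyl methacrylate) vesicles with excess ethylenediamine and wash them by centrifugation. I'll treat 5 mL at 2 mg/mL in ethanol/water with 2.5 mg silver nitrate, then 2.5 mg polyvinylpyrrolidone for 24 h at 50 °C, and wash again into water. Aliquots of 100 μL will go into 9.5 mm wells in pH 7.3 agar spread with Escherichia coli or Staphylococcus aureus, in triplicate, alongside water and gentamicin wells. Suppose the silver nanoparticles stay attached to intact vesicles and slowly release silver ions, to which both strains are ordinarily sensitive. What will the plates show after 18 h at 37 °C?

I first ask what can leave the well. Vesicles of 200 nm will barely move through agar, particularly near pH 7.3, where the diisopropylamino groups are mostly uncharged. That would defeat an agent needing direct contact, but released silver ions can diffuse independently. Small solutes travel several millimetres over the hours a lawn takes to form, so immobile carriers need not prevent a zone.

Next I wonder whether enough silver gets out. The 2.5 mg of silver nitrate contains about 1.6 mg of silver, giving at most about 32 μg per well if the product is returned to 5 mL. Washing will lower that, and chloride and peptides in the medium will bind much of what dissolves. Still, a 2 mm ring around the well in 4 mm deep agar holds only about 0.3 mL. At a rough inhibitory level of a few micrograms of total silver per millilitre, it needs around 1 to 2 μg. Release of around a tenth of the load could supply that, so binding and slow release seem likelier to narrow the zone than to abolish it.

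I expect modest clear zones around the silver-vesicle wells with both organisms, roughly 11 to 16 mm across including the 9.5 mm well. Those for E. coli may be slightly wider, though I would not rely on that order. Water should give no zone, and gentamicin should give clearly larger ones at usual doses. The diameters will reflect silver release and diffusion, so they may understate activity in liquid.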